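A low reading may mean that something else used up what the measurement depended on.

In gel binding assays, flooding the tube with unrelated DNA can erase a protein's binding to a labelled probe, even when the protein is strongly sequence-selective. The explanation may be that many weak encounters tie up the available protein, leaving little for the probe.

In iodine-driven guanidine synthesis, poor coupling of a secondary amine can be the fault of the base. Tetramethylpiperidine captures the same intermediate and turns it into side products. In either case, it is easy to misjudge the intended partners when a third party has come between them.

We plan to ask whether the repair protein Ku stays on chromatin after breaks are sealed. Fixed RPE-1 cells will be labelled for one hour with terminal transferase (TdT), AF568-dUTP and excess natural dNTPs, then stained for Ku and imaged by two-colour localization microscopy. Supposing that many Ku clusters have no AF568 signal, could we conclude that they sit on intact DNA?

This inference treats a missing label as a missing target, although an unlabelled competitor is present and could produce the same blank. TdT at a break is the contested resource, like the protein or intermediate. AF568-dUTP is the intended partner, and natural dNTPs are the third party. Ku on an open break could thus be mistaken for Ku lingering after repair.

The conclusion would be unsafe. These conditions leave individual breaks undetected, probably because TdT adds natural nucleotides much faster than the bulky dye and makes some completely dark tails.

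1. Reverse the excess, using 50 µM AF568-dUTP and 10 µM total dNTPs.
2. Incubate for about 12 hours at 37 °C, dark and humidified, before staining Ku.
3. Vary dNTPs and time on equally damaged cells, seeking a plateau in background-subtracted counts with little signal when TdT is omitted.
4. Report any remaining Ku-only clusters as having no detected end, because even this reaction's efficiency is unknown.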